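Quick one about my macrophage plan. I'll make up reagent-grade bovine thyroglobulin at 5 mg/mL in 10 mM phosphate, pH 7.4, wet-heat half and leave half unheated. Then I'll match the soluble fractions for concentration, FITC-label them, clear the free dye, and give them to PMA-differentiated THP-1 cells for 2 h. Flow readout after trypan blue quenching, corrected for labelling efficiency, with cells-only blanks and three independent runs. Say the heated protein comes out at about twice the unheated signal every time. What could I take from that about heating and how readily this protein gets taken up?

Your design covers the main ways a brighter signal could mislead you. Matching the soluble fractions equalises the dose, the labelling correction deals with heating changing how much FITC attaches, and trypan blue suppresses fluorescence from protein stuck to the outside of the cells. A twofold difference in three independent runs should therefore reflect more protein inside them.

I did wonder about endotoxin, since reagent-grade thyroglobulin may well carry some and THP-1 macrophages respond to it. To explain your result, though, the heated sample would have to deliver a substantially different stimulus, enough to double uptake within two hours. Both halves come from one solution and go through the same labelling and clean-up. Heating adds no endotoxin, and ordinary wet heating tends to leave it intact or reduce its activity somewhat. Concentration matching could shift the amount per milligram of protein a little, but responses to endotoxin change gradually over wide dose ranges. Two hours also leaves little time for the cells to build new uptake machinery, and any rapid stimulation should be largely shared. It is an unlikely explanation for a consistent doubling.

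Meanwhile, there is a straightforward reason for the protein itself to behave differently. Heating unfolds it, exposes hydrophobic surfaces and can produce aggregates small enough to stay soluble. Macrophages commonly take up such material more readily, for example through scavenger receptors. Your experiment would not identify which structural change or receptor is responsible, but it doesn't need to for this question.

So you could conclude that wet heating makes the soluble thyroglobulin more readily taken up by PMA-differentiated THP-1 cells, with about twice as much accumulating over two hours at the concentration you tested.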